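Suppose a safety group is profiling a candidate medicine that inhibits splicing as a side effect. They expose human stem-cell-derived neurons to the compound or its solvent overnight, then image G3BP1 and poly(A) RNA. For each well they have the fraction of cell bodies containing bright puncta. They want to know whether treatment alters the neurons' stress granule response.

Most people would first subtract the solvent fraction from the treated fraction. Consider what produces each number.

Let g be the probability that a cell has canonical granules, and q the probability that it has other puncta carrying the same labels. Assuming independence, the scored fraction is

F = g + q(1 − g).

At rest, g is nearly zero, so F ≈ q. The subtraction therefore cannot reveal lost assembly, and any increase in q looks like stimulation.

To expose g, push it toward one in controls. Give solvent and compound wells arsenite (initially 0.25 mM, final 30 minutes), retaining unstressed partners. Splicing inhibition should now lower g, probably because cytoplasmic mRNA becomes scarce.

To remove q, characterize the puncta. Canonical granules concentrate eIF3b, eIF4B and RPS6, disperse with cycloheximide, and are opposed by ISRIB. Madrasin puncta have none of these properties despite containing G3BP1, TIA1 and poly(A). Judge the tests jointly, then count validated granules:

Effect = g(compound, stressed) − g(solvent, stressed).

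A negative value means suppression. That expectation comes from cancer cells, so titrate in neurons and check with a second stressor.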